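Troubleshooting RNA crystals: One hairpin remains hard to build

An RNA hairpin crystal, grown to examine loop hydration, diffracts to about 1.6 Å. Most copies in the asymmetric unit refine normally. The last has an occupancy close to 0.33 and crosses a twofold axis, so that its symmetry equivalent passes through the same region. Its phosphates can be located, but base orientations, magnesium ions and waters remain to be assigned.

The likely cause is that two alternative placements contribute to the same density. Changing the contour cannot distinguish them, and one copy's phosphate may resemble the other's ion.

After eliminating twinning, symmetry errors and overlooked superlattice spots, construct a working cell three times as long. Choose a direction that accommodates each placement and an empty site under the existing space group. Enter the weak hairpin once and each ordered hairpin three times, all fully occupied. Multiply the matching index by three in REINDEX.

The fix depends on completing the free-R column. Keep the old flags and add flags for every unobserved reflection. REFMAC5 then inserts calculated terms, and each placement appears separately. Rebuild, refresh the translated hairpins from one master copy every round, and apply NCS restraints.

For deposition, remove the duplicates, restore the true cell, give the weak hairpin and its solvent occupancy 0.33, and refine once against the original reflections.

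Expect deceptively clean working maps, since the model supplies two-thirds of the terms. Support for this remedy is slim, and poorer resolutions and other occupancies are untested. Check backbone geometry and ion coordination throughout, then R-free and residual peaks in the true cell.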